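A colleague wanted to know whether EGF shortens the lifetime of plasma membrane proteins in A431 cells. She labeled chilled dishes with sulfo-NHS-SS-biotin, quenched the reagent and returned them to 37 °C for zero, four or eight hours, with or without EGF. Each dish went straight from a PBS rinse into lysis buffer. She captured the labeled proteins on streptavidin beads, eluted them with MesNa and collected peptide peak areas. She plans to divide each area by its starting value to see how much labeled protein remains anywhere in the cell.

Data like these arise when one cohort of surface proteins is tagged and then followed as it disappears. Proteins made later carry no tag, so the beads recover what is left of the original cohort, wherever it now sits. Her planned ratio suits that measurement.

A similar experiment needs more care. When intact cells are stripped with MesNa to isolate endocytosed proteins, any biotin surviving on the surface is mistaken for uptake. That residue varies between labs, so it must be checked with never-warmed, stripped cells and sometimes masked with free streptavidin before lysis.

Her dishes, however, went directly from rinse to lysis, and MesNa served only to elute the beads. Labeled protein on the surface is part of the quantity she wants. Masking it would discard real signal, and her zero-hour sample is the reference, so it should not be subtracted as background.

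She can go ahead as follows.

1. Confirm that the dishes began with comparable cell numbers and that equal shares of each lysate went onto the beads.
2. Exclude proteins recovered at similar levels from unlabeled cells, since these probably stick to the beads.
3. Divide each peptide's area at four and eight hours by its area at zero hours. Avoid scaling the runs to equal total signal, which would hide the overall loss.
4. Combine the peptide ratios for each protein within each replicate.
5. Where the decline looks exponential, fit ln(fraction remaining) = −kt and calculate the half-life as ln(2)/k.
6. Compare EGF-treated and untreated cells across independent replicates.

She should describe the result as loss of labeled protein, because shedding or cleavage of the tag can contribute alongside degradation. With that wording, the analysis can proceed as she intended.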